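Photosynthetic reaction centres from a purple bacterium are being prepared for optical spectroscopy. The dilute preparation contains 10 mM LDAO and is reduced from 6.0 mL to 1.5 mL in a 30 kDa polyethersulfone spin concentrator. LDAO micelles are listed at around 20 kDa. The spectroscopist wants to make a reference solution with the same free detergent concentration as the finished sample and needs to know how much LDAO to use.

The answer lies between two limits. If detergent leaves as readily as water, its concentration remains at the starting value, S. If none leaves during an n-fold concentration, it reaches nS. The greatest possible rise is thus (n − 1)S.

Define cf as the share of that rise which actually occurs. For a final free concentration F:

cf = (F − S)/[(n − 1)S], so F = S[1 + cf(n − 1)].

Setting cf to zero because the micelles are lighter than the cutoff would be a mistake. It must come from measurement with a matching device and starting concentration. This membrane passes LDAO freely near 0.5 mM but, at 10 mM, gives roughly three quarters of the possible rise. Here, F is about 10 × (1 + 0.75 × 3), or a little over 30 mM, triple the starting value. Protein-bound LDAO is additional and is left out of this reference.

Because the factor is approximate and can differ between laboratories, concentrate plain buffer fourfold under the same conditions. Assay the feed, retentate and filtrate, confirm that the amounts balance, and use your own value.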